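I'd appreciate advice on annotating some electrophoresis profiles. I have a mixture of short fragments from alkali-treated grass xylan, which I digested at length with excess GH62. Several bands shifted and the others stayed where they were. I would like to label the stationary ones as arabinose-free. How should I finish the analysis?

Hold off on that label until you have tried GH51. Even exhaustive GH62 treatment can miss arabinose whose neighbouring xylose is decorated with arabinose or glucuronic acid, whereas GH51 can release it. Run the two digests separately, alongside untreated mixture and an isolated-arabinose control. Bands responding only to GH51 probably contain crowded arabinose, while those responding to neither may have none or carry it capped. Confirm assignments by NMR. Published findings are limited and disagree, so also check your enzymes on standards with adjacent and well-separated branches.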